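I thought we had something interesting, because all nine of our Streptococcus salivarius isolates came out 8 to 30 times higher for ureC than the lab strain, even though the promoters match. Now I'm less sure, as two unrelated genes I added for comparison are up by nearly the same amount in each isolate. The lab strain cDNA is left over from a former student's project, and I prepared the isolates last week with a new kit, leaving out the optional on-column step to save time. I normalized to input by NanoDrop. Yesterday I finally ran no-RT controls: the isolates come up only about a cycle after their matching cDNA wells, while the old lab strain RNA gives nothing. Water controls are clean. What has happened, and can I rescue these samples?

Your isolate RNA is almost certainly contaminated with genomic DNA, and the step you skipped was probably the DNase digestion. A one-cycle gap means that about half the signal comes from DNA, assuming equal input in both wells.

That alone explains only about twofold, though. The rest of the shared increase probably reflects comparing fresh preparations with old cDNA, which may have degraded or been made with different priming, input or dilution. NanoDrop normalization corrects for none of this. Since the unrelated genes rise equally, you have no evidence yet of higher ureC expression.

You can rescue the remaining RNA, but not the cDNA:

1. Treat it with RNase-free DNase in solution, typically 1 unit per microgram for 30 minutes at 37 °C. Remove the enzyme with a cleanup column or inactivation resin, since heating with magnesium damages RNA.
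2. Requantify, preferably with an RNA-specific fluorescent dye, and check for intact 16S and 23S bands.
3. Test for DNA again. No-RT wells should be negative or at least five cycles behind the cDNA (about 3% of the signal), ideally ten. Digest again if needed, and re-extract if little intact RNA remains.
4. Make fresh lab strain RNA with the same kit and DNase treatment, then reverse transcribe everything together with equal input and random hexamers.
5. Normalize to two reference genes, such as gyrA and recA, after checking that they are stable across your strains.

For a quick preview, normalize your existing ureC values to the two comparison genes. I expect most of the difference will vanish.

For a reportable result, grow three independent cultures of each strain side by side and harvest at the same OD. Record the culture pH, because S. salivarius urease is strongly induced by acid and also responds to sugar availability. If a difference survives, confirm it with a urease activity assay.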